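Have you ever asked where a planning figure was born? People sequencing a bird virus may budget from a culture-adapted control, which gives plentiful viral reads, possibly because it grows to higher levels. Field samples then yield mostly host sequence, and the budget falls short.

Hygiene surveyors face something similar. Swabs and growth gel pressed onto steel give comparable bacterial counts, but on copper the swabs find far fewer, probably because handling kills injured cells. In both trades, a number that belongs to the reference material gets mistaken for a constant.

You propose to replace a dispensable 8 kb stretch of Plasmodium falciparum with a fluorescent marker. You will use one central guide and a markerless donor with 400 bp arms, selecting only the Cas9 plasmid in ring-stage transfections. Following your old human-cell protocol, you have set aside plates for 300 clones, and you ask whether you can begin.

I would pause over that clone number, since it was set in another organism. An inherited estimate leans toward its source, whether that means too high or too low. Your human cells correspond to the adapted control and the steel, and they give few edits with arms 4 kb from a cut. I suspect that you are underestimating the edited share and committing to needless screening.

In the related P. knowlesi, that share declines only gradually with distance, probably because Plasmodium lacks canonical end joining. Limited evidence puts it near one in seven with 400 bp arms 5 kb away, and near half with 800 bp arms. Your species transfects much less efficiently, though, so adopting those figures outright would repeat the mistake.

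Please extend the arms to at least 800 bp before considering another guide, and run a pilot. Once parasites recover, measure the fluorescent fraction, p, and screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of a positive. If the tolerance carries over, a dozen should be plenty.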